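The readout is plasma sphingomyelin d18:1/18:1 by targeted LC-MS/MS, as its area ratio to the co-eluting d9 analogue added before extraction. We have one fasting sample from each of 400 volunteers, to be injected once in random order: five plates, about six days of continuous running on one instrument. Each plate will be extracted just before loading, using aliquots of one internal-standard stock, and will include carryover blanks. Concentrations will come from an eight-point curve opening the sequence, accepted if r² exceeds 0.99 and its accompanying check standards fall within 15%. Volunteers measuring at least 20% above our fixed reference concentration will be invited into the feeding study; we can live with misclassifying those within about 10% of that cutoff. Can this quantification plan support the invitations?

Six days is long enough for sensitivity to change considerably, but the co-eluting d9 analogue should cancel shared changes in ionisation and recovery. Extracting each plate just before loading limits extract ageing to about 29 hours, one stock avoids differences between preparations, and your blanks cover carryover.

That leaves the conversion from ratio to concentration. The analyte and standard are measured at different masses and potentially different intensities, so shifts in mass calibration or detector linearity need not affect them equally. At roughly 20 minutes per injection, your curve and checks describe the first few hours of a 144-hour run. A ratio drift of just 2% per day would reach 12% by the end. It may well be smaller, but nothing of known concentration would tell you. Randomisation would let you spot a large trend, although with, say, 25% variation between volunteers, two plate means would differ by up to about 8% through chance alone.

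How much error can the invitations absorb? Because your reference is fixed, bias does not cancel. If the reference is 100 and the cutoff 120, a 15% upward bias invites someone at 105, while a 15% downward bias excludes someone at 140. Both lie outside your tolerated band of 108 to 132, yet either bias could pass your opening checks, even with r² above 0.99. Any drift could add to that.

The plan therefore needs one addition before it can support the invitations. Prepare aliquots of a plasma control with an independently assigned concentration near the cutoff, extract them with every plate, and inject one at the start and after every ten to fifteen samples. Require agreement within about 5%, leaving room for single-injection scatter, and recalibrate and reinject any stretch that fails. With those controls passing, one injection per volunteer should be enough.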